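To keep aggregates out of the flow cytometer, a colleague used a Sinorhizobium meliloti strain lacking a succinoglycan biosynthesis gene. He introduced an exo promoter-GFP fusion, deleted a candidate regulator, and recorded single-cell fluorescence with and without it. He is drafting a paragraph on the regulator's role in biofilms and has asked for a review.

Cytometry avoids optical density, but the genetic problem remains. Interrupting polysaccharide synthesis can create a regulator effect that nearly disappears when synthesis works. Evidence for this is sparse, so test it directly. Add the succinoglycan-producing parent and its regulator mutant, and grow all four reporter strains together under biofilm conditions. Disperse them identically, checking that singlet gating does not discard most producing cells. Calculate the fluorescence ratio and difference within each pair. Write the biofilm paragraph from the producing pair, whatever the other pair shows.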